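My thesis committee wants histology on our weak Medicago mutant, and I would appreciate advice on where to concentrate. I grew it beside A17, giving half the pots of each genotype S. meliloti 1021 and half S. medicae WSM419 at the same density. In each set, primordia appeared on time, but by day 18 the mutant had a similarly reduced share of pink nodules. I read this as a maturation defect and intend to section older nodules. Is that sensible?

Yes, proceed with the older nodules. I would hesitate if your stage assignment rested solely on a suboptimal partner, which can shift a weak allele's apparent failure earlier and obscure its later effects. Your pots already included WSM419, an excellent partner for A17, and the same defect appeared with both inocula. You can attribute impaired maturation to the allele within your growth conditions.

1. Harvest mutant and A17 nodules from the WSM419 pots at about four weeks, keeping pink and white ones apart.
2. Cut longitudinal sections and compare uninfected cell numbers and starch deposits. Examine symbiosome organization at higher resolution. Include the pink nodules, since color does not guarantee normal structure.
3. On spare plants about three weeks after inoculation, assay acetylene reduction. Divide nanomoles of ethylene by nodule mass in milligrams and by incubation hours.
4. Present that rate with the percentage of pink nodules and, if possible, shoot dry weight near week eight. Together these show whether the remaining fixation is enough to support the plant.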